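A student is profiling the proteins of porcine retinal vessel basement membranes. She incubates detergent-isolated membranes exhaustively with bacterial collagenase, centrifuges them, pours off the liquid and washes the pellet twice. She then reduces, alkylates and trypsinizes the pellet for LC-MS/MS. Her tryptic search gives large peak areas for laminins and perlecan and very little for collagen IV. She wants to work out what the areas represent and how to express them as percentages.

Start from what can reach the instrument. A protein's area is the sum of the areas of its identified peptides, so for collagen IV we can write, approximately:

Collagen IV area = helical peptide area + NC1 peptide area.

Collagenase makes the first term small, because its cuts produce fragments that a tryptic search misses. It leaves the NC1 domains intact and releases them into solution. When that solution goes on to trypsin with everything else, collagen IV remains a leading signal, probably through the second term. Predicting a minor hit would then be a mistake.

Here the liquid was poured off and the pellet washed. The released NC1 domains left along with the helical fragments, so both terms are small. The ordinary reading is correct: the preparation removed most of the collagen IV, and its weak signal needs no troubleshooting.

She can therefore normalize as usual. After excluding cellular proteins, she calculates:

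Share = 100 × protein area / total matrix protein area.

She should report chains and family totals, without any collagen correction, as signal shares of the washed residue.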